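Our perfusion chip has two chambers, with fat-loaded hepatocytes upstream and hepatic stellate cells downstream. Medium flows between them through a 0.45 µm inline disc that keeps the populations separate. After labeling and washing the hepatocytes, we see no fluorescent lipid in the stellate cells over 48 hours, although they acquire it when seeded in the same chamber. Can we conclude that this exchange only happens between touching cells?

Calling this contact dependence could mistake a property of your chip for biology. Like a 0.4 µm culture insert, the disc may stop large vesicles and shed droplets along with the cells.

Bypass it by hand. Keep labeled, washed hepatocytes in dye-free medium for around 24 hours, then spin the medium for five minutes at 300 × g. Retain the buoyant lipid and check that no hepatocytes remain. Without freezing or filtering, pipette about 500 µL per well onto stellate cells in a 24-well plate. Run the chip concurrently with a matching cell ratio.

Push another portion through a spare disc and test it in neighboring wells. Read intracellular fluorescence by confocal microscopy at 6 and 24 hours. After background subtraction, the disc's fractional loss is 1 − (filtered / unfiltered). Include the last wash for dye carryover, and pass albumin-bound probe through another disc to detect adsorption.

Uptake from the untreated medium shows that touching is unnecessary. Loss at the disc only suggests large carriers until you recover and image them. Consider contact dependence if mixed cultures remain the sole positive condition.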